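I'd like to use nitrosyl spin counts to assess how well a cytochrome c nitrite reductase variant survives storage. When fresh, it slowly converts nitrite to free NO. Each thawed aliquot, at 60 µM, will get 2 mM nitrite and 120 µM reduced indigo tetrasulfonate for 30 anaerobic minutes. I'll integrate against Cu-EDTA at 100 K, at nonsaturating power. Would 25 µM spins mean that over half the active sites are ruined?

Saturation often spoils spin counts, but your choice of power excludes it. The weak point is that you are counting sites by a label that falls off and costs fuel to put back. When fuel is scarce, sound sites go unlabelled and get scored as dead.

Your label is NO, and turnover drains the dye that renews it. Even a healthy leaky variant gives only a third to a half of its attainable signal this way, so you could discard perfectly good enzyme.

Hold the NO on by mass action before counting. After the 30-minute reduction, add the NO donor DEANO to 1.8 mM from a 20 mM anaerobic alkaline stock. Leave it capped for another hour, since variants can fill slowly, then freeze anaerobically and correct for dilution. Treat fresh enzyme identically. Intact material should rise two- to threefold, to about one spin per enzyme, and only a deficit that persists with donor points to storage damage.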